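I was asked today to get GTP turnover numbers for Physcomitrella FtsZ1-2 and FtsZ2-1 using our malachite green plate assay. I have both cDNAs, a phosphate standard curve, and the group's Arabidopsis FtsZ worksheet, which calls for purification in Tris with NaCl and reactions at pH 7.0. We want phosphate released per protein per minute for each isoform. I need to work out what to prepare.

The worksheet buffers have to go. These moss proteins aggregate around neutrality, so I would be dividing phosphate release by a concentration that includes precipitated enzyme. Sodium would inhibit activity as well. I can't rescue this with plenty of KCl, because that also precipitates them.

My reaction buffer will be **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, adjusted with KOH. I should check the counterion on our nucleotides too.

Working backwards, I need cleavable N-terminal His₆-SUMO constructs lacking the first 86 residues of FtsZ1-2 and the first 42 of FtsZ2-1. I'll autoinduce at 22–25 °C. From the moment the cells break, everything stays in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. I'll add 0.5 mM GDP while cutting off the tag.

It is unclear which gel-filtration buffer each isoform prefers. I'll exchange a little into pH 9.5 with 150 mM KCl and a little into pH 10.5 with 50 mM KCl, spin, and let the supernatant concentrations decide. The solubility evidence is thin enough to make that worth an afternoon.

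For the assay, I'll start 7.5 µM protein with 5 mM GTP at 25 °C, comfortably above the assembly threshold of roughly 2 µM. Turnover is the phosphate slope, minus the protein-free slope, divided by protein concentration. At around 0.2–0.4 per minute, I should plan for only 1.5–3 µM phosphate each minute, so GTP blanks matter. The standards need remaking in the new buffer.

I also want proof of assembly. I'll follow 350 nm scattering with and without GTP, then make grids at 5–10 minutes, keeping the glycerol and using 30 seconds of adsorption, three water washes and 2% uranyl acetate. My report will state that turnover at pH 10 may differ from turnover inside chloroplasts.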